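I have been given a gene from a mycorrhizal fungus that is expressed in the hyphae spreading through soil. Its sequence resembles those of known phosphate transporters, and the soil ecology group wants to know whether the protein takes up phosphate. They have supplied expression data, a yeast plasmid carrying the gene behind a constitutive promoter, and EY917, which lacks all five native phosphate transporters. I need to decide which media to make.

Above all, I must pour every phosphate level twice, with and without 1 mM glycerol-3-phosphate (G3P). If inorganic phosphate is the only supply, a sluggish fungal protein has to feed the whole cell and could look just like no protein. G3P keeps the mutant growing, so a modest extra intake has a chance to show.

I'll use phosphate-free selective glucose medium with 0, 0.1, 1 and 10 mM KH₂PO₄, adding filtered G3P after cooling. My precultures get 1 mM G3P too, followed by washing and four hours without phosphorus. Each plate needs empty vector, a known transporter and wild type. At 28°C, I'll read supplemented plates around day three and give the others six days.

Since the empty vector also grows on G3P, only an advantage over it counts, and that advantage must depend on phosphate. I won't report a negative until both series are read. Experience with this supplement covers few proteins, so I'd seek proof from radiolabeled uptake. Even that wouldn't establish the gene's job in hyphae.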